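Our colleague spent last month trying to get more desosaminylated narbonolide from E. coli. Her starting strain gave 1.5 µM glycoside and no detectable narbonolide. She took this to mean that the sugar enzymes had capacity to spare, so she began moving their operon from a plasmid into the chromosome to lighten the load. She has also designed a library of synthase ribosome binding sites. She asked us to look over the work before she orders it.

Trimming sugar expression and tuning the synthase is the conventional response, but it treats complete conversion as proof of adequate supply. The sugar pathway can suppress total polyketide production many times over without leaving any aglycone behind. Reducing its copy number alone may lower titre further.

She should hold the order and grow her producer beside a version with no sugar genes, using three biological replicates. After calibrating each analyte and correcting for recovery, she should calculate R as moles of glycoside plus narbonolide per litre, divided by the control's moles of narbonolide per litre.

An R near one would justify her library. A value well below one calls for removing rmlC, wecDE and vioAB wherever present, while keeping the precursor-forming rmlA and rmlB. Closing these competing routes can improve titre by an order of magnitude, so she should also inject tenfold and hundredfold further dilutions. Her integrated operon can then be supplemented with the plasmid, with synthase tuning afterwards.

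Support for that size of gain is limited, so each strain must beat its parent on absolute glycoside titre.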